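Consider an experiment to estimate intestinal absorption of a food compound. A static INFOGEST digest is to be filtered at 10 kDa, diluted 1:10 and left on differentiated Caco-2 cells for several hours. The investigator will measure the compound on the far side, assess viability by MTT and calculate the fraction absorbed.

MTT, the only safeguard here, measures metabolism rather than tightness. Such digests lower transepithelial electrical resistance (TEER) within 2–4 hours, usually sparing MTT. Since measured passage equals normal transport plus leakage, estimating absorption requires an intact barrier. So filter at 3 kDa, which protects better, dilute 1:10 and verify analyte recovery. Dividing TEER by its baseline removes starting differences, and dividing again by the medium-only ratio removes handling effects. Laboratories' results disagree, so check every digest on your cells, accepting it when midway TEER, final TEER and viability all reach 80% of control.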